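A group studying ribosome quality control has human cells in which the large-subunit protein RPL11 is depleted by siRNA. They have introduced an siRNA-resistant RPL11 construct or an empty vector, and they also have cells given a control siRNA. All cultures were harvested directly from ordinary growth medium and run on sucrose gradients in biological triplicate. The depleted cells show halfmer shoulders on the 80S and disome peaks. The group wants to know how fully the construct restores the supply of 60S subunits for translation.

Measure halfmer area as a fraction of total ribosomal absorbance, H, using identical boundaries throughout. Its meaning follows from initiation. A 40S subunit reaches the start codon and waits for a 60S partner. The number waiting is roughly the arrival rate multiplied by the waiting time. Scarce 60S lengthens the wait and raises H, while restoring the supply lowers it.

Halfmers mislead when anisomycin is used to test ZNF598-dependent splitting, because the drug produces them even without ZNF598. These cultures received no such challenge, and delayed subunit joining is the very defect under study. The usual reading therefore holds.

Taking the empty vector as no rescue and the control siRNA as full rescue gives percentage rescue = 100 × (Hempty − Hconstruct)/(Hempty − Hcontrol). Calculate this for each replicate, and report the mean and spread as an index of recovery, since H need not be linear in 60S abundance. Confirm that the free 60S-to-40S ratio and the polysomes also recover, because fewer arriving 40S subunits would shrink the shoulders too.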